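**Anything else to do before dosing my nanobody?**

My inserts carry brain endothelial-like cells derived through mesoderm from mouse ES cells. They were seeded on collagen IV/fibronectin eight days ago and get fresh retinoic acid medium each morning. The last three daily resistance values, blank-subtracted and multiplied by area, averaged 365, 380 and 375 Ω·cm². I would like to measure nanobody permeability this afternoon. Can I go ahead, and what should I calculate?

**Best answer:** Dose this afternoon, using each insert that reads at least 300 Ω·cm². These cells give misleadingly high permeability when they are assayed two or three days after seeding, before their week of tightening is over. Yours are on day 8 with level readings, so that concern does not apply and there is nothing to gain by waiting.

Add the nanobody to the upper chamber at a known concentration, C₀, and collect several timed samples from below, accounting for the volume removed. Do the same with coated inserts that have no cells. Run a non-transported nanobody alongside, which also checks that a resistance cutoff intended for antibodies is adequate for your smaller protein.

Take the linear slope of accumulated amount against time and divide it by membrane area and C₀ to obtain Papp. The cell layer's own permeability follows from 1/Pe = 1/Papp − 1/Pblank, with Pblank taken from the empty inserts. Report Pe beside the control's value, and confirm any promising difference in animals before claiming brain delivery.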